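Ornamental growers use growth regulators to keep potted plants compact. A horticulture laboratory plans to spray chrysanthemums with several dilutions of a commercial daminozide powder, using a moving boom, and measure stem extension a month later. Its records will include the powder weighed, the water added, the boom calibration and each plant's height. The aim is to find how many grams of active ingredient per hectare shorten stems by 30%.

Begin with what reaches the bench. Weighing m grams of powder containing C grams of active ingredient per kilogram supplies mC ÷ 1000 grams. Made up to V litres and deposited at D litres per hectare, it gives:

R = mCD ÷ (1000V), in g/ha.

The balance establishes m, the flask V and the calibration D. None establishes C. If the label value L is substituted, every reported rate, including the one that shortens stems by 30%, equals the true rate multiplied by L ÷ C. Powder at three quarters of its stated strength thus inflates the answer by a third, however many plants are grown. Commercial crop products can miss their labels by tens of percent either way, which can far exceed a calibrated sprayer's error. Evidence for any particular product is sparse, so the pack itself must be checked.

1. Determine C before spraying. Analyse three representative portions with a validated chromatographic method and a certified standard. Confirm recovery and agreement, and repeat anything unexpected.

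2. Solve for the mass: m = 1000RV ÷ (DC). For 1,500 g/ha, 2 L and 1,000 L/ha, a content of 750 g/kg would require 4.00 g. Trusting a label of 850 g/kg would give only 3.53 g.

3. Test the prediction that the solution contains mC ÷ (1000V) grams per litre. Sample each stirred batch at loading and measure its concentration S. A mismatch points to settling, breakdown, or a preparation or assay mistake.

4. Determine D by promptly weighing collectors of known area before, during and after each series. For dilute aqueous sprays, 1 mg/cm² is about 100 L/ha.

5. Substitute the measurements, which reduces the equation to R = S × D. Fit stem extension against this rate.

If chemistry is delayed, freeze aliquots with spiked stability controls and correct the rates later. If it is unavailable, seek the lot's certificate of analysis, describe rates as nominal and add a higher treatment to cover a shortfall.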